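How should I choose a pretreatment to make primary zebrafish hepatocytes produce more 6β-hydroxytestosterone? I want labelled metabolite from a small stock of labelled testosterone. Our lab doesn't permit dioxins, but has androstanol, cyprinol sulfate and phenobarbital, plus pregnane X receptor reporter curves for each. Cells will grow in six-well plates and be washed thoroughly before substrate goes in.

Leftover inducer competing for the enzyme is the obvious concern, and your wash should deal with it.

Be careful, however, about choosing for one cell type from performance in another. An agonist that persists in a test line may be short-lived in a metabolically busy cell, so the brightest signal need not mean the most product.

Those curves would steer you towards the steroid or bile salt. In hepatocytes, androstanol delivers only around half the activity that phenobarbital does, and cyprinol sulfate adds little to baseline. Faster clearance is a possible, unproven reason. Either choice would convert your scarce substrate more slowly.

Take approximate doses from the reporter and disregard its order of maxima. Start with phenobarbital, which works even though fish lack the constitutive androstane receptor. Pretreat for 48 hours at 1, 2 and 3 mM, since 100 μM would miss most of the effect. Pilot this with unlabelled testosterone, and use the dose giving the most 6β product without loss of viability.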